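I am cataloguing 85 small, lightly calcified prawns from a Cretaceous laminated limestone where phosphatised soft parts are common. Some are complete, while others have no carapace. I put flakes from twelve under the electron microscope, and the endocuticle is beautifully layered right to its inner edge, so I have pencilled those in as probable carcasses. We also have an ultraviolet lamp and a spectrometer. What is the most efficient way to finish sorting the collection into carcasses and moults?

First change those twelve entries to "indeterminate". The idea that intact lamination marks a carcass comes from thick-shelled lobsters. A thin-shelled prawn can shed a cuticle with its fine inner laminae still present, so your images do not support even "probable". Work from the whole fossils instead.

1. Confirm that comparable prawns from the same beds routinely preserve muscle. Everything else depends on this, because an empty body indicates moulting only where a dead one would have kept its flesh.

2. Inspect all 85 for muscle in visible light and at 365 nm. Ultraviolet will also bring out nearly transparent moults. Cuticle luminesces as well as muscle, so a glow is not enough.

3. On each apparently empty body, collect emission spectra through a 410 nm long-pass filter from several spots of about one square millimetre. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your limestone. Muscle may add a broad band at 500–700 nm, but that feature is known from one site, so rely on your own references.

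4. Note how the body has come apart. Loss of the carapace with the sternum, limbs and pleon still connected suggests moulting. Decay tends to loosen the carapace and then detach the whole cephalothorax from the pleon. Exposed corpses can lose a carapace too, so require evidence of calm water and rapid covering by sediment or mats.

5. Write "carcass" wherever there is muscle. Write "moult" where a well-exposed body verifiably lacks it, with most confidence if the carapace is selectively missing. Leave the remainder indeterminate, and list the evidence for every decision.

Few prawns have been examined for lamination, so nobody has a reliable error rate for it. You can check its behaviour in your species by imaging both groups once you have sorted them this way.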